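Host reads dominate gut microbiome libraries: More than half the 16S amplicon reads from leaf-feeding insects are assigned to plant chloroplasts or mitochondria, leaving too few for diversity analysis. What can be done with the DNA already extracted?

I would reamplify the existing DNA with peptide nucleic acid (PNA) clamps that block plastid and mitochondrial 16S. For V4 libraries, start with the standard pPNA and mPNA at about 0.5 to 1 µM each, adding a 10 second step at 78°C before primer annealing. Check the clamps against your dominant contaminant sequences first, because mismatches in some plants, notably Asteraceae, weaken blocking.

The alternatives suit different situations:

- Chloroplast-discriminating primers, such as 799F with 1193R, are cheap and useful when diets span many plants. Plant mitochondria usually give a larger product, so gel-purify the bacterial band of roughly 400 bp. Rerun every sample, since different regions are not directly comparable.
- Deeper sequencing of the existing libraries is simplest when contamination is moderate. At 60% organelle reads, 25,000 reads still give 10,000 bacterial ones, but at 95% or more it becomes wasteful.
- A custom clamp is worthwhile if one mismatched plant sequence dominates.

Pilot six to eight extracts with and without clamps, including extraction blanks and a mock community to reveal bias. Remove remaining organelle reads before checking rarefaction curves.

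Many leaf feeders, especially caterpillars, carry very few resident bacteria. If clamped samples amplify weakly and resemble the blanks, check bacterial load by qPCR, correcting for the organelle fraction, before paying for more sequencing.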